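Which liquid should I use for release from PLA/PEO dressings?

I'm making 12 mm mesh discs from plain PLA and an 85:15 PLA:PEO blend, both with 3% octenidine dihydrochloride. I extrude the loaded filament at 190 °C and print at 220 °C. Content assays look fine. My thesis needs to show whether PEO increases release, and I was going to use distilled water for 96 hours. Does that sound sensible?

Most people pick water because the purchased salt dissolves in it, but that assumes printing leaves its solubility unchanged. Around 220 °C, octenidine can become barely water-soluble and still kill bacteria. Both your meshes might release a percent or less, even if the blend could give up nearly everything in a suitable medium.

I'd make 2 wt% Tween 20 your main condition. Put some powder through your 190 °C extrusion exposure, followed by five minutes at 220 °C, and measure how much dissolves in the Tween solution at 37 °C. That is the solubility to design around. You need at least three times the volume that would just dissolve a disc's load. For example, a disc holding 2 mg in 20 mL requires a solubility of at least 0.3 mg/mL.

Shake at 37 °C and read at 280 nm, using matched standards and drug-free meshes because Tween can absorb there. Add water and broth arms as your own check, since the evidence is slim. Report the Tween figure as releasable drug, as a wound would probably receive less.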